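A virologist would naturally assume that infected cells look ill. With mild Newcastle disease vaccine vectors, I read, some cell lines hardly change. Counting damaged wells then underestimates the vaccine's strength, because it measures infection plus the cells' tendency to show it.

BioID has a comparable catch. An enzyme marks nearby proteins with biotin, but a neighbour must also be good at receiving the mark. Some aren't, perhaps because few lysines are within reach, and they get overlooked. Both assays carry an unstated second condition.

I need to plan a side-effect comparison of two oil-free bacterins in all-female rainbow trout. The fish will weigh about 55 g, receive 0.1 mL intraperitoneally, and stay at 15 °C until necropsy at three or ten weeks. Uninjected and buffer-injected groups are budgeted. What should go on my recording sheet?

The default would be one Speilberg score, but that has a second condition of its own, which would hide any reaction failing it. Cells must look damaged, proteins must take biotin, and my fish would have to form adhesions. Pigment features only at grades 5–6, although trout readily develop it without adhesions after plain bacterin. Both products could appear spotless on paper.

My sheet will therefore start with distension, judged before cutting, followed by fluid and vaccine residue as separate entries. Next to the Speilberg score go independent columns for pigmentation and adhesions: 0 for none, 1 for single, 2 for moderate and 3 for extensive. None reveals microscopic fibrin, so the last column is for martius scarlet blue sections of injection site, anterior kidney, spleen, liver and heart, read against controls killed that day.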